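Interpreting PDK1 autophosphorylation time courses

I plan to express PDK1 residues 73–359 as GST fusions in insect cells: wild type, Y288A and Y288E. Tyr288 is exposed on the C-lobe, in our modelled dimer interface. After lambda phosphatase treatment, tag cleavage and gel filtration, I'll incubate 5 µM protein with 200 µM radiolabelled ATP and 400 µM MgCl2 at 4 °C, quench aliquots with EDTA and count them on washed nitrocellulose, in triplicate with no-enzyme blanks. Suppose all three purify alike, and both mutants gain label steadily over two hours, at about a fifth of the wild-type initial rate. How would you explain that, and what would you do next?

Dephosphorylated PDK1 labels itself mainly on activation-loop Ser241, with one molecule acting on another. Weakening the surface through which they meet should slow labelling while still allowing occasional productive encounters. Similar effects from alanine and glutamate suggest that losing the tyrosine side chain is what matters.

Could the mutants simply be misfolded or dead? An exposed residue is unlikely to be essential to the fold, and misfolding would usually give poor yields or altered gel filtration, whereas all three purify alike. Steady labelling for two hours also indicates working, stable enzyme. The rates alone do not measure dimer affinity, however, since they combine association with phosphate transfer.

I would therefore measure initial rates per enzyme at roughly 1–50 µM protein, expecting weaker association to shift the curve to higher concentrations. Alongside that, I would compare equally Ser241-phosphorylated proteins on a peptide substrate, where the interface model predicts similar activity. The best explanation is that Tyr288 helps form the transient dimer needed for efficient trans-autophosphorylation.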